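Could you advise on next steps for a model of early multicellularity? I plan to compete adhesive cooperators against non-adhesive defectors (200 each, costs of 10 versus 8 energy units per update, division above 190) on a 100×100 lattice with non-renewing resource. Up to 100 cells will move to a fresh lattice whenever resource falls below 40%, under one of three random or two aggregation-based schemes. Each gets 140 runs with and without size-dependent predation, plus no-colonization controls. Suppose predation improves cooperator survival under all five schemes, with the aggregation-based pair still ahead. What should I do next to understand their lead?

My first thought is that transfers are triggered by depletion, so the schemes need not share a clock. Could the leading pair simply experience fewer divisions, or more transfers, and so give the cheaper defectors less opportunity? Every cycle consumes the same 60% of the resource, which limits differences in total growth, and founder number affects doublings only logarithmically: halving it adds roughly one. Clumped founders could deplete the lattice more slowly, but timing would have to differ substantially to rival a rule that samples aggregates, and thus adhesive cells, directly. I would check updates and divisions per cycle in the logs, without expecting them to explain the lead.

That sampling also raises a more useful distinction. Aggregation-based transfer may carry more cooperators, or it may deliver them already grouped, protected from predation and separated from defectors. Enrichment could act strongly at every transfer, while arrangement should matter most when predators are present.

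I would therefore next split each cycle's change in cooperator frequency into the change during growth and the change at transfer, also recording founder number, cluster size and predation deaths. Then I would replay saved populations three ways: transfer the aggregates intact, scatter those same cells, and transfer an equal number of randomly chosen, scattered cells, each with and without predation. Intact versus scattered measures the value of arriving together, while scattered versus random measures the value of who gets chosen. I expect cooperator enrichment to explain most of the lead, with intact clusters adding protection under predation.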